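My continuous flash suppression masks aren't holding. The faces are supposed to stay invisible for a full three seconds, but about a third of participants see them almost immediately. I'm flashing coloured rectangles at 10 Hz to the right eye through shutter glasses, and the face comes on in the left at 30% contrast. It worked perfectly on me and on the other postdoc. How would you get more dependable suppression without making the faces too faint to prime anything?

The likeliest problem is that the mask always goes to the right eye. Roughly a third of people favour their left, so you may be showing the face to their stronger eye. Bring back a few who saw it and run about 20 trials per eye, timing breakthrough. If swapping eyes restores suppression, use that pretest to assign the mask for everyone. It is more relevant than a sighting test, which often disagrees with sensory dominance.

If faces break through in both arrangements, check these in order:

- An abrupt onset may be breaking suppression. Start the mask a few hundred milliseconds early, ramp the face up over about 500 ms, and soften its outline.
- The shutter glasses may leak the face into the mask eye. Show the face alone, cover the eye meant to see it, and look through the other lens. If you see a ghost, check synchronization, warm up the display and reduce contrast, or move to a mirror stereoscope.
- The mask may be too weak. Keep 10 Hz, but make it dense, full contrast and larger than the face, with elements about the size of the facial features. Scrambled face fragments are worth trying.
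- The eyes may be drifting out of alignment. Give both the same fixation cross and textured frame, and ask people to blink between trials.

To preserve priming, set contrast individually instead of lowering it for everyone. Use 40 to 60 staircase trials at the full duration, then work slightly below the breakthrough level. Recheck midway, since suppression can weaken with practice.

Three seconds is demanding even with good masks. If it remains unreliable, shorten the exposure to a second or less before sacrificing more contrast, or screen participants using a preset criterion. Collect visibility ratings on every trial and add a forced-choice block on the primed dimension with identical settings, so you can assess whether partial awareness explains any priming.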